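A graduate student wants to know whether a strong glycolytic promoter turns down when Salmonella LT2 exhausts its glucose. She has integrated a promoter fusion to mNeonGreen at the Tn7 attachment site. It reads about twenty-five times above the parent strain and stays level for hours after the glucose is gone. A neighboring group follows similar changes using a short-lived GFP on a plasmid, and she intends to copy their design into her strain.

**1. The Tn7 site holds just one copy of her reporter. How should that shape the design?**

It means that she cannot assume the neighbors' design will transfer. She does need an ssrA degradation tag to clear old protein, and the options run from LVA, the fastest, through AAV to ASV. AAV looks moderate on a plasmid, yet can make a single-copy strain indistinguishable from its parent, however promising the untagged signal. The likely reason is that proteases consume the smaller output before it becomes fluorescent.

She should build the ASV version first and treat anything faster as a parallel trial. Tags affect mNeonGreen unusually strongly, so even ASV should halve its signal in around an hour, at a cost of somewhat under half its brightness. Other fluorescent proteins will generally fade more slowly.

**2. How should she characterize the new strain?**

She should grow it beside the nonfluorescent parent and her untagged Tn7 fusion to see how much signal remains. Provided the cells are susceptible, she then stops translation with chloramphenicol plus spectinomycin and takes readings at ten-minute intervals for three hours. She subtracts background, normalizes to optical density, and divides tagged by untagged values. The time needed for that quotient to halve is her working half-life. A slow-maturing alternative such as mScarlet-I might brighten at first.

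She should do this before and after glucose exhaustion, then check the response to a shutoff whose timing she already knows. For microscopy or cytometry, she should also examine variation between cells, which LVA can inflate.

**3. What could still go wrong?**

Darkness in the tagged strain alone suggests too much degradation and calls for a weaker tag or more expression. If nothing decays, she should check ClpXP, because neither ASV nor AAV works without that protease. Finally, support for ASV is limited and labs do not all agree. Another expression level may favor another tag, and long starvation is untested, so she must measure turnover at the latest time she plans to interpret.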